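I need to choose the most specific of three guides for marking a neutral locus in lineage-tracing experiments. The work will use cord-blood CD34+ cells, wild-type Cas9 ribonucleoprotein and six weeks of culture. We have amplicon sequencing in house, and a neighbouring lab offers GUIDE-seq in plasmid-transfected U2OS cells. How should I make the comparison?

Accepting the offer and checking its hits would let a surrogate decide which faults get counted. In any contest judged that way, the winner may simply be the entrant whose faults the surrogate can't see.

U2OS cells could hide some, because rare breaks escape capture and sites can rank differently in progenitors, possibly reflecting chromatin, repair or delivery. I might then pick a worse guide for its empty scorecard.

The evidence is slim, but a guide can be negative at all its GUIDE-seq sites in primary cells and still edit computationally predicted ones. So I will accept the offer and also run COSMID for each guide, with up to three mismatches in the 19 PAM-proximal bases. I will deep-sequence each combined panel in cord-blood cells at our working dose, beside matched controls, and rank the guides only after confirming weak signals in another donor.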